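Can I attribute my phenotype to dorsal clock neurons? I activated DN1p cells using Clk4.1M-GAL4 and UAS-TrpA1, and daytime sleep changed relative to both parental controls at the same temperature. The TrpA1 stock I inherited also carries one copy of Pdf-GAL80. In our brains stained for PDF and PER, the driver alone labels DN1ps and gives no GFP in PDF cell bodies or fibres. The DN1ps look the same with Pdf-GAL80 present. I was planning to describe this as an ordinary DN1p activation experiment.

Your driver is already silent in PDF neurons without any GAL80, and that settles the matter. Go ahead and describe it as DN1p activation.

A GAL80 transgene calls for caution when the conclusion relies on it switching off cells in which GAL4 is active. Because it works by binding GAL4, it may fail in strongly driven neurons, even ones containing the protein whose promoter it borrows. That is the likely reason one copy of Cry-GAL80 leaves DvPdf-GAL4 working in the CRY-containing, PDF-positive small ventrolateral neurons while blocking it in two evening cells. In such a cross, subtracting one expression map from another gives the wrong target list.

Your conclusion involves no such subtraction. The PDF cells have no detectable driver activity that could escape repression, and you have seen that the DN1ps keep expressing with Pdf-GAL80 present. There is no reason to add a second copy or another repressor. List the full genotype in your methods, show the stains, and analyse sleep against your temperature-matched parental controls as planned.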